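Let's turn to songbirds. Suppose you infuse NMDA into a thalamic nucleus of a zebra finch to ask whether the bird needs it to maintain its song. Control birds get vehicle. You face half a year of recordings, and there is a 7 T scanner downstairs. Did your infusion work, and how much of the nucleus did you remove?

Get a T2 image at one hour. That is when you expect the largest bright patch, with hardly anything after vehicle or a failed infusion. But you are seeing oedema, roughly five times the eventual lesion. For size, stain with NeuN afterwards and multiply the summed neuron-free areas by section spacing. Why not cresyl violet? Glia take it up too, so at low power you find about half the damage, and less as months pass. These expectations come from rats, and laboratories disagree, so check the timing and both stains in a few finches first.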